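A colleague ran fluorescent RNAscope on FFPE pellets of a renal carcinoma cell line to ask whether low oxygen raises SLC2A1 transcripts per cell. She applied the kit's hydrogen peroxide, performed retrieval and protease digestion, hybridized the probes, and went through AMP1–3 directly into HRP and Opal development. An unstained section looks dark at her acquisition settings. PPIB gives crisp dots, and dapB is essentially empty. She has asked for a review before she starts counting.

The run is sound, and she can count these slides. An extra treatment would be worth considering if the sample's own fluorescence obscured the dots, as often happens in kidney tumor tissue. That calls for an alkaline peroxide photobleach between AMP3 and the first HRP reagent, because doing it before hybridization compromises staining and doing it last endangers the dyes.

Her unstained pellet is dark at the settings she actually uses, and the positive control dots are easy to resolve. There is no troublesome background to remove. A bleach would add handling and might cost some signal for no benefit.

The peroxide she applied at the beginning is also correct. It is the kit's block for endogenous peroxidase, a separate treatment from the alkaline bleach, and it belongs in pretreatment.

She should image both oxygen conditions with identical settings, segment the cells, and apply one spot threshold throughout, checked against dapB. She can then compare spots per cell between conditions, treating independently grown cultures as the replicates.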